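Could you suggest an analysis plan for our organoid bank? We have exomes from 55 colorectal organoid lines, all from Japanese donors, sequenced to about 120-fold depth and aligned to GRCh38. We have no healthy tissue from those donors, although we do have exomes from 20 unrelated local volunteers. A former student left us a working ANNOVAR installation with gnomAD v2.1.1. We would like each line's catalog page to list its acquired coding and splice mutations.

Replace that frequency table first, because this will probably change your catalog most. An older release can have no record of alleles that most donors carry, so ordinary polymorphisms would be advertised as mutations. Even at a 5% cutoff, v4.0 exomes may remove about a quarter more variants than v2.1.1. That estimate has limited support across ancestries and pipelines, and step 3 lets you check it.

1. Normalize the calls and add current East Asian frequencies. Record unlisted alleles as missing, since a zero would imply that they are known to be rare.
2. Exclude a variant if it is above 5% in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel. Expect modest gains beyond current exomes. A national panel used alone could miss over half of the total.
3. Annotate the same calls with both exome releases and work out 100 × (new removed − old removed) / old removed. Break the gain down by variant type and by whether the old entry was missing or below 5%.
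4. Look up widely shared survivors and your final entries in a second Japanese resource, if you can obtain one.
5. Inspect quality flags and allele numbers for the exclusions, especially those common in gnomAD exomes but not its genomes, as some may be artifacts.
6. Process your 20 volunteers identically and compare classifications. Retained variants should be uncommon in them. Excluded variants that are also uncommon deserve review, because combining databases can cost real mutations, although 20 people give only rough frequencies.
7. For each candidate, divide the number of carrier lines with an allele fraction of 40–60% by the number of all carrier lines. Mark it as possibly germline if the result exceeds one half.

Keep those marked entries visible, since true heterozygous mutations in pure cultures also sit near 50%. Without donor normals, the catalog should describe every entry as a candidate.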